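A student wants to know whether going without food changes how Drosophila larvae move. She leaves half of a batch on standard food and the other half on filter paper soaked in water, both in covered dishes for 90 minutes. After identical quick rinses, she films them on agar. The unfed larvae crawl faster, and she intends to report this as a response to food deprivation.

Start from what the holding dish does to a larva. With handling matched, a speed difference can come from nutrients withheld, water lost, or both. To credit the first, we must be able to set aside the second.

Water loss matters when larvae are deprived on concentrated sugar. Molarity equals grams per liter divided by molar mass, so 20% sucrose is 200/342, or 0.58 M, enough to pull water from the body. Ninety minutes there roughly doubles drinking, and 15 minutes on plain water restores ordinary crawling without any protein. That design needs a water recovery group before speed can be blamed on hunger.

Her larvae, however, sat on water-soaked paper. There was no concentrated solute, and they could drink throughout. Thirst drops out, leaving the ordinary comparison:

Deprivation effect = mean unfed speed − mean fed speed.

She should calculate this difference, estimate its uncertainty across replicate dishes, and report it as intended. No water recovery group is needed. Since all nutrients were withheld together, "food deprivation" is the right description.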